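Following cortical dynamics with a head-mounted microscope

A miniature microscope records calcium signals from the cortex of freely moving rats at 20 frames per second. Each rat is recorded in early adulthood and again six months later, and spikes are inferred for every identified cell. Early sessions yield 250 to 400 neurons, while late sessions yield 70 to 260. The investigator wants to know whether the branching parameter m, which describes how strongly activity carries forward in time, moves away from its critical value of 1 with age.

Compare sessions at one common, sufficiently large neuron count. The usual estimator, multistep regression, tolerates spikes missed at random. A microscope instead follows fixed cells and sums their spikes within slow frames. Together these features can bias m downward, severely below roughly 100 neurons. Using every cell could make lost neurons look like ageing, even though each rat is its own control.

Begin by summing spikes across neurons to obtain A(t). Regress A(t+k) on A(t) for slopes r_k, and fit r_k = b·m^k. Use one lag range spanning several autocorrelation times, τ = −Δt/ln(m), where Δt is the frame interval.

Check stationarity by also fitting an exponential with an offset and a straight line. Reject a session if the offset more than halves the squared residual, the two τ values differ by more than twice the smaller, or the line beats the plain exponential. A clearly decaying curve need not have a significantly positive mean r_k.

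The decisive step is to refit many random neuron subsets at several sizes and plot m against count for each session. Blind to age, choose one count where the curves level off, provisionally 125 or more. That figure comes from a single model, and matching is a reasoned but untested precaution, so rely on your own curves. If they are flat throughout, matching is unnecessary.

Exclude sessions below the count, together with their paired sessions, and report exclusions by age. Shrinking everything to 70 cells is a poor substitute, because the bias also depends on the true m. Average repeated draws to obtain one value per session, treating it as a probable lower bound.

If frame intervals differ, compare τ or convert with m_ref = m^(Δt_ref/Δt). Finally, repeat the comparison at other counts, including one that restores excluded rats, and confirm that shuffling time flattens r_k to about zero.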